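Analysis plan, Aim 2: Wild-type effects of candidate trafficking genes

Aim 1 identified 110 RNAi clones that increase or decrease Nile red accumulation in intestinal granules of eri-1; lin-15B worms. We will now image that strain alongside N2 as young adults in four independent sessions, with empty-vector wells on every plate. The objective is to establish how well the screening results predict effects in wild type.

We anticipate widespread weakening plus a few potentially large reversals, which uniform shrinkage cannot predict. Their frequency is poorly established. Effects, defined as log2(knockdown / same-strain empty vector), will be tested two-sided. Clones whose confidence intervals lie on opposite sides of zero will form a separate reversed class and be independently repeated, regardless of overall correlation. Confirmed clones will be diluted with empty-vector bacteria in the enhanced strain. Recovery of the N2 direction will implicate knockdown depth. Otherwise, we will compare intestinal with neuronal knockdown to test whether the tissues reached explain the difference.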